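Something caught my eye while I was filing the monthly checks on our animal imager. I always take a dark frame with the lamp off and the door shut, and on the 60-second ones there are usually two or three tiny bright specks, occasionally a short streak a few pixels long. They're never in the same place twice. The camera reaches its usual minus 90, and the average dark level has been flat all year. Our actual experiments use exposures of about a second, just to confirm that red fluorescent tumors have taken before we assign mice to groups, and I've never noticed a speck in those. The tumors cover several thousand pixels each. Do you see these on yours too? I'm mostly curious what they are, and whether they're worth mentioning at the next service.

Those are almost certainly cosmic ray hits, plus a little natural background radiation, and they're normal on any cooled CCD. A particle deposits charge in the sensor, leaving a speck if it passes straight through or a streak if it arrives at a shallow angle. Two or three a minute is unremarkable, and hot pixels would stay in one place.

Your one-second exposures should catch one only every 20 to 30 frames, and a few pixels won't affect a call on a tumor covering thousands. With stable cooling and a flat dark level, there's nothing to raise at the service. If you ever want a clean dark frame for the records, take the median of three and the specks will vanish.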